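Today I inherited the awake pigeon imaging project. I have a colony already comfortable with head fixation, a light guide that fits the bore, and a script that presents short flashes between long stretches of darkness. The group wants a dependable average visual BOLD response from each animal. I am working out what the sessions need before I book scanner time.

A trial average includes every flash the bird slept through, and habituated pigeons doze readily. I don't know how much signal that costs, but deleting those trials could leave me very few.

I'll therefore seek approval for overnight water withdrawal, give a 0.2 ml sip with each flash, and return the drinkers afterward. No task is needed. With the skull rigidly held, swallowing should barely move the images. I'll track the jaw, investigate whenever drinking stops, and confine my measurement to primary visual tissue, labeling the result as light plus water.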